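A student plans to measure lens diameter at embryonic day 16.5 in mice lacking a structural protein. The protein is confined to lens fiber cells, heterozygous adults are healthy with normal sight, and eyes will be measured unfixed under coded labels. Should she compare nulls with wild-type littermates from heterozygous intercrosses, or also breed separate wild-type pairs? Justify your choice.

Model answer. Fixation shrinkage, the obvious concern, does not arise in unfixed eyes.

The controls share a mother with the mutants, so we must ask whether the mutation could reach them indirectly. When it does, both groups shift and the comparison loses part of the effect. Dio3 is an example: it controls thyroid hormone in the uterus and placenta, and wild-type fetuses from its intercrosses can be delayed or malformed, probably through altered exposure.

Such masking requires a way for the gene to change the common pregnancy. A structural protein confined to the lens, in a healthy mother, offers no plausible route to the uterus, the placenta or a neighboring fetus.

She should use littermates, which match the nulls for mother and mating time and require no additional animals. She should collect several litters and model diameter by genotype, sex and litter size, with a random effect for litter.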